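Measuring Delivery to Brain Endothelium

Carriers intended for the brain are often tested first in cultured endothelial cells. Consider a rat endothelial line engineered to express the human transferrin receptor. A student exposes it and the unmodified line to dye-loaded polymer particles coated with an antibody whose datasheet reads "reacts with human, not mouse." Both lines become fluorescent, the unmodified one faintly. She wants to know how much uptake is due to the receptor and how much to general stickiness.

Labeling the faint signal as stickiness could overstate nonspecific uptake and understate targeting. Rat cells have their own transferrin receptor, and failure to bind the mouse protein does not settle binding in another rodent. Cetuximab, for instance, misses mouse EGFR yet probably recognizes hamster EGFR. That inference lacks genetic confirmation, and every pairing of antibody and host needs its own test.

Background is best measured by blocking the receptor in the same cells. Give each line vehicle, particles, or particles with excess free targeting antibody, added an hour earlier and left in. Raise its concentration until inhibition levels off. Normalize to cell number and subtract each line's vehicle reading to obtain the unblocked value U and blocked value B. Receptor-dependent uptake is U − B, and B estimates that line's background.

A reproducible drop in the unmodified cells points to the rat receptor. Check that an isotype antibody has no effect, stain with the targeting antibody, and confirm by knockdown. If there is no drop and both lines have similar nonspecific uptake, ordinary subtraction is sound.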